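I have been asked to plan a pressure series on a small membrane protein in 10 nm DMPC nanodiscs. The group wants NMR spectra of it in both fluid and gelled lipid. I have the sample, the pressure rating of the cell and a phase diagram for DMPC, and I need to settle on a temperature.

Most people would read the conditions straight off that diagram. But even one small protein disrupts chain packing enough to postpone gelation by perhaps 600–650 bar, like lowering the melting point by 10 °C. My "gel" spectra could come from fluid discs.

I'll estimate the midpoint as 60 bar/°C × (T − 25 °C) + 625 bar and choose T, within 25–35 °C, to center it in my range. Offsets vary, so I'll confirm the inflection in my sample's acyl-chain intensity. Even beyond it, simulations suggest that the two innermost lipid shells stay disordered.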